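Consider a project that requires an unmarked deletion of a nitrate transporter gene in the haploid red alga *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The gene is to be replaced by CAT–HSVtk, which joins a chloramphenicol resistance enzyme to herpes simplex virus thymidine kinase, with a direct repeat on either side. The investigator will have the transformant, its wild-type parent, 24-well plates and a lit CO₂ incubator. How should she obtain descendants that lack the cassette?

Cassette-free cells arise when the two repeats recombine and remove the DNA between them. Such cells are a small minority, so recovering them depends on a drug that the kinase makes lethal to the rest.

Ganciclovir is the customary choice, but Ha1 cells carrying CAT–HSVtk keep growing in it, only slightly slowed even at 2 mg/mL. The drug to use is 5-fluoro-2′-deoxyuridine (5-FdU). At 10 µg/mL it kills most of these cells in seven days, while the wild type survives.

Prepare MA medium at pH 2.0 with that concentration of 5-FdU, omitting chloramphenicol. Seed 1 mL per well at an OD750 of 0.2. Leave the plate stationary at 42 °C under 2% CO₂ and constant illumination of 30 µmol photons m⁻² s⁻¹. A well that appears lifeless after the first week should be kept, since marker-free cells emerge at around the third week. Isolate clones from that growth and examine the transporter locus by PCR.

A reader might ask, "Can I count on this working for my deletion?"

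The drug is established for this very strain and marker, so it needs no pilot. It does not guarantee that each survivor has excised the cassette. Run the selection as described and keep the clones that PCR shows to be marker-free.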